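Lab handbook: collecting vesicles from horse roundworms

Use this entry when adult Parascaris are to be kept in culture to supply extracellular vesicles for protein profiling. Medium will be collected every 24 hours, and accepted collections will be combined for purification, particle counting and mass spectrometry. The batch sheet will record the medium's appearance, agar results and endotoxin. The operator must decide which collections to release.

Most people would first add penicillin and streptomycin and accept anything that leaves a blank plate. That leaves mycoplasma unchecked. They rarely produce turbidity or colonies on routine agar, give no endotoxin reading, and collect in the same fractions as vesicles.

1. Assay each day's medium for mycoplasma, for example with an enzymatic luminescence kit, and plate it in parallel. This is the essential step, since nothing else on the batch sheet detects them.
2. Keep collections apart until the results are in, because one positive would spoil the pool. If the assay is negative and its controls work, retain your culture conditions and continue daily testing.
3. Quarantine a positive collection and confirm by PCR. Purification cannot be trusted to clean it.
4. After confirmation, try steps 5 to 7 on fresh worms. They come from adult Ascaris suum, whose cultures need ciprofloxacin to remain mycoplasma-free. That need has been noted only in passing, and success with Parascaris is not established. Apply the steps together, as the share due to washing is unknown.
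5. Wash at 37 °C in 0.9% saline containing ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. Wash four times for 15 minutes, then three times for one hour, renewing the solution each time. Ciprofloxacin is included because it halts DNA replication in mycoplasma, which resist penicillin and often survive streptomycin.
6. Transfer to RPMI-1640 at 37 °C under 5% CO2, with each drug at half its wash concentration. Change the medium daily, which renews the drugs and gives separate collections to test.
7. End the culture after three days. Ascaris begins to decline on the fourth, so inspect Parascaris throughout in case it differs.
8. Repeat step 1 on every new collection to learn whether the treatment worked.
9. Record the drugs used, since their effects on worms and vesicles are undetermined. If you compare motility or vesicle activity with and without ciprofloxacin, attribute a difference to the drug directly only when both cultures test clean.

Release a collection for profiling only when its plate and its mycoplasma assay are both negative.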